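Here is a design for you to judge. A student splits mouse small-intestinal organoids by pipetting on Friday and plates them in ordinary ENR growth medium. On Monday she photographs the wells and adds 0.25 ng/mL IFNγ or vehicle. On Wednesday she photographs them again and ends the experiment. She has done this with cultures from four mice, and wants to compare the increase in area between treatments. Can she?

Ask what condition the tissue was in when it met the cytokine. IFNγ causes a particular problem when it reaches fragments within minutes of mechanical disruption. Even this low dose then reduces establishment, and the loss can pass for growth inhibition. With 90 minutes of recovery, that effect is gone.

Now look at her calendar. She split on Friday and dosed on Monday, so those organoids had three days in ordinary medium. They were already established. Her exposure lasted two days, well short of the five that can deplete stem cells.

So yes, she can go ahead with the usual comparison. For each well, she divides Wednesday's mean organoid area by Monday's. She averages the wells within each mouse and treatment, then compares IFNγ with vehicle, paired by mouse. That gives her four biological replicates. She should report the counts too, since they tell us about survival. If the areas differ reliably, she can read that as an effect of IFNγ on the growth of established organoids.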